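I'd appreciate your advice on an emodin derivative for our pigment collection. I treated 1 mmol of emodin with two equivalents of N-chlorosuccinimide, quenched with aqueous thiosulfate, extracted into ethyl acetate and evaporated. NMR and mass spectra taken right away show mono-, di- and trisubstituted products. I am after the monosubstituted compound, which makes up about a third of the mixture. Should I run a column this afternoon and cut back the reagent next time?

Yes, do both. A fresh spectrum of substituted emodin can be a poor guide when the reaction is a sulfonation in oleum. That substitution is reversible, and the crude settles to one monosulfonic acid after a few hours in acetonitrile/hexane. You used N-chlorosuccinimide, however, and ring chlorines stay attached under ordinary workup and storage conditions. Waiting will not turn your di- and trichlorinated material into product.

Start by estimating what you can recover. Divide a resolved integral for each compound by its proton count, then divide each result by the sum of them all. Treat those mole fractions as the final composition.

Next, find an eluent by TLC and run the column, moving to reversed-phase HPLC if the spots overlap. Confirm a single chlorine from the mass and isotope pattern, and assign its position by two-dimensional NMR.

For the next batch, use about one equivalent of reagent, added in portions with cooling. Follow the reaction and quench when dichlorinated material begins to build up, even if some emodin remains to be recovered.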